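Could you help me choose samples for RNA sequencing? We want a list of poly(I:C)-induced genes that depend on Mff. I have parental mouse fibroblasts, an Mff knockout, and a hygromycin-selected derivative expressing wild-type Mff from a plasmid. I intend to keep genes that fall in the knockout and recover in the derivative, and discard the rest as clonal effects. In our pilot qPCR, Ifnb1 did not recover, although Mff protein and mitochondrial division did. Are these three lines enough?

Hold the sequencing until you have validated the add-back, because your filter could discard the very genes you want. Wild-type Mff in a selected line can accumulate excess phosphorylation at its AMPK site, serine 146. That form divides mitochondria but supports MAVS signaling poorly, so both of your checks can pass while interferon stays low.

First, blot for phosphorylated and total Mff and compare their ratio with the parental ratio. The evidence for this effect is narrow, so confirm it in your own cells.

Next, lipofect the knockout with wild-type Mff without selection, giving parental and knockout controls equal empty vector. After about a day, transfect well-fed cells with 1 µg/mL low-molecular-weight poly(I:C), and harvest at eight hours. Keep unstimulated samples of each group to reveal genes induced by plasmid DNA.

Sequence these samples once phosphorylation is near parental levels, Ifnb1 exceeds the vector-only knockout, and MAVS forms puncta. Stable non-phosphorylatable S146A is an alternative, although it will not reproduce normal metabolic control of the response.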